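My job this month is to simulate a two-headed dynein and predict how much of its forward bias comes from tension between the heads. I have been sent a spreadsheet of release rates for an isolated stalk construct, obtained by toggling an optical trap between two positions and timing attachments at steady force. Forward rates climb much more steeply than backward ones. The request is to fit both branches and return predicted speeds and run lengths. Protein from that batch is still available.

Each of these rates comes from bonds that formed, were wrenched to a new force at perhaps thousands of pN/s, and were then timed. Putting them into a simulation as k(F) assumes that the wrench left no trace. If it raised only the forward rates, my model would walk convincingly on a bias supplied by the instrument. A bigger spreadsheet or a cutoff on short events would not help.

So I need slow ramps on that batch before fitting anything.

First, I'll keep the trap stationary and run the stage both ways at 5–6 pN/s. I can use 0.06 pN/nm with 90 nm/s, or 0.025 pN/nm with 225 nm/s if binding is weak. I'll count only attachments formed at zero force, dropping any rebinding before the bead returns to center.

Next, I'll get the true loading rate r(F) from straight-line fits over the 200 ms preceding each rupture, since compliance reduces it unevenly. With rupture-force density p and surviving fraction S, each direction gives k(F) = r(F)p(F)/S(F). I'll bootstrap the curves and run a Kolmogorov–Smirnov test between forward and backward rupture forces.

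For controls, the complete nucleotide-free motor domain should hold more strongly backward. My low-force rates should be comparable with inverse unloaded lifetimes from fluorescence, though vertical trap force may raise them. I also need to verify the stalk's registry, for instance by cross-linking its helices and comparing it with a similarly cross-linked motor domain.

The deciding plot overlays ramps and toggles, one direction at a time. If they agree, I can use the spreadsheet. Otherwise I'll label the asymmetry protocol dependent, vary the toggle's rise time, and use ramp rates as my baseline, showing how the predictions change with the other set.

The evidence covers just one fragment, with no proven mechanism or safe threshold. Real steps may also load a head quickly, so my predictions must state which loading history they assume.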